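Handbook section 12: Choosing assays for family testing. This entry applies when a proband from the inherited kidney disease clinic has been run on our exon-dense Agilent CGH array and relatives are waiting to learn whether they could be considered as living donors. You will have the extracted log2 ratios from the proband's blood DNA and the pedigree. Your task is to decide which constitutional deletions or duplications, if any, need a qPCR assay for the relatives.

1. Set ADM-2 to 6 and allow two-probe intervals. Stricter scoring can discard half the real variants while sparing long, shallow artifacts, leaving relatives untested.
2. Keep calls where at least one third of probes (two, for three-probe calls) reach +0.5 or −0.8. Whole-copy changes approach these heights, but artifacts and mosaics rarely do, so handle suspected mosaicism separately.
3. View all target genes with a second reader, because software misses variants.
4. Confirm candidates in the proband before testing relatives, because even convincing calls can be false.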